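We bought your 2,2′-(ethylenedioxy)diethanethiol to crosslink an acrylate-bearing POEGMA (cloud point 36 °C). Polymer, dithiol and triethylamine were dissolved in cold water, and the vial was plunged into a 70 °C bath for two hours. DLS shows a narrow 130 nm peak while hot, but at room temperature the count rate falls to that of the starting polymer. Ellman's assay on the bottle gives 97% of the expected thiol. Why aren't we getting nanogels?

Your polymer is forming thermal aggregates, but too few crosslinks form to hold them together. The Ellman's result effectively clears the dithiol. My first suspect is the all-water route. Collapsing chains may leave this fairly hydrophilic dithiol and the amine outside, whereas precipitating everything together should trap them beside the acrylates. That explanation is unproven, but I'd change the route first.

Dissolve the polymer in THF at 0.5 mg/mL with the dithiol and catalytic triethylamine. Promptly drip this into three volumes of vigorously stirred, salt-free water at 70 °C, vented in a hood because the THF boils off. Hold for two hours, then cool an aliquot. Nanogels should persist and swell.

If they still dissolve, check these:

- Excess dithiol caps the acrylates instead of bridging them. Use 0.5 mol of dithiol per mole of acrylate measured by NMR, dispensed from a fresh stock.
- Unbuffered triethylamine can exceed pH 11, hydrolysing acrylate esters at 70 °C, while too little leaves the thiol unreactive. Try degassed 10 mM phosphate at pH 8 and 50 °C for four hours, rechecking size because salt affects aggregation.
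- The polymer may carry too few acrylates. Aim for 5 to 10 mol%, with several per chain.

To distinguish these, compare NMR spectra of the starting polymer and a dialysed failed batch, and run Ellman's on the latter. Lost vinyl signals with abundant bound thiol indicate capping, loss without incorporated linker suggests hydrolysis, and surviving vinyls point to slow reaction or poor partitioning.

If correcting these fails, try the more hydrophobic 1,6-hexanedithiol, which should partition better, or a trithiol or tetrathiol, which gels at lower conversion.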